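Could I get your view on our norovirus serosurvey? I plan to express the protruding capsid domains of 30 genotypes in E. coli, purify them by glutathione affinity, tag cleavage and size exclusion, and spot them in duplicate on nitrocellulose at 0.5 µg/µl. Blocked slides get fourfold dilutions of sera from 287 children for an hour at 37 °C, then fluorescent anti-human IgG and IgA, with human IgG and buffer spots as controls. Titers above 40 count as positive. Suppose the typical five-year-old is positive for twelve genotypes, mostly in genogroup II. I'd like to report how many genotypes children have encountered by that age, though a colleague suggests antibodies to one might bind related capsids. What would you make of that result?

I start with what makes a spot fluoresce: any IgG or IgA that binds the protein, whichever virus induced it. Protruding domains contain a variable tip, but also conserved surfaces shared especially within a genogroup. Dense antigen on nitrocellulose allows even modest-affinity antibodies to hold on with both arms, and a titer of 40 is a low bar.

So what would I see if a child had met only two or three genotypes, say GII.4 and a couple of relatives? With a homologous titer in the thousands, cross-reactivity of just a few percent would clear the cutoff, and repeated infections would boost antibodies to shared epitopes. I could easily get twelve positives, mostly in genogroup II. Genogroup II also dominates real infections, so that clustering cannot separate the explanations, and neither can the IgG and buffer spots.

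I would therefore report that the typical five-year-old has antibodies binding twelve genotypes, which probably substantially overstates the number encountered. To get closer to exposure, I would preadsorb a subset of sera with individual domains and see which other signals disappear, then use the more genotype-specific glycan-binding blockade assay where workable. An actual infection count needs longitudinal sampling, ideally with stool genotyping.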